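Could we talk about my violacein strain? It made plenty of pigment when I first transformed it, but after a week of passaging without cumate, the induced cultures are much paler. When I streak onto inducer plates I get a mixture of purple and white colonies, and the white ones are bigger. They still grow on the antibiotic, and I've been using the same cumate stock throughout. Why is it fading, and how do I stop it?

Most likely, nonproducing mutants are taking over. Cumate promoters can leak a little, and violacein production is costly, so cells that break the pathway gain ground at every passage, even without inducer. That fits the bigger white colonies. They stay resistant because a deletion, insertion sequence or point mutation can spoil production while sparing the marker. Less likely, a host mutation has lowered plasmid copy number or expression. Bad cumate wouldn't give both colors on one plate.

To tell these apart, miniprep three or four white colonies and a purple one, digest them alongside the original plasmid, and retransform each into fresh cells. If the whites' plasmids still give white colonies on cumate, the plasmid is damaged, and whole-plasmid sequencing will show where. If they give purple colonies, the host changed. If you recover no plasmid, check that your antibiotic plates still kill untransformed cells.

Either way, restart from the original DNA or an early frozen stock, since even today's purple colonies may be partly impaired. Select without cumate, patch a few colonies onto inducer to confirm their color, and freeze the uninduced copies in 15 to 20% glycerol at minus 80°C. Start each experiment from a fresh streak and a single overnight. Grow at 30°C, induce at an OD600 of about 0.5 with the lowest cumate dose that gives enough pigment, and never subculture from an induced flask. If you use ampicillin, switch to carbenicillin, which holds selection better.

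That routine is usually enough. If you need longer runs, reduce the leak with a lower-copy plasmid or more CymR. If your repressor is the evolved CymR^AM, its S110G and A171V substitutions can add leak, so try reverting both and compare uninduced pigment on your backbone. A recA host helps if sequencing shows deletions between repeats, while an insertion-sequence-free strain such as MDS42 helps if it shows insertions. Chromosomal integration is the fallback, though it may cost some yield.

Plate a dilution of each starter on cumate and count the white fraction, which will warn you well before the flasks look pale.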